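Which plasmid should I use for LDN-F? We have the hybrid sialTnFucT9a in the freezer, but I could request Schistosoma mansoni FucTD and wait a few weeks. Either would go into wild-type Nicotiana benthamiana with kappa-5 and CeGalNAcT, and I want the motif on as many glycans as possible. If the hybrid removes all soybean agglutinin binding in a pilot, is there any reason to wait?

Your pilot would be judged entirely on a signal disappearing. That lectin loses its grip whether GalNAc is masked in LDN-F or simply isn't there, and your hybrid produces both outcomes. It makes some LDN-F plus a substantial amount of fucosylated terminal GlcNAc, for reasons that remain unresolved. FucTD gives LDN-F on most glycans in your setup, typically one motif each, without detectable amounts of that side product.

Infiltrate with each Agrobacterium culture at a final OD of 0.1 to 0.5, include plants without added fucosyltransferase, and collect apoplast fluid on day five or six. Your lectin assay is fine as a first screen, followed by a 290-2E6 antibody blot.

Then check the structures once. Run negative-ion MALDI-TOF on anthranilic acid-labeled glycans from the purified carrier, before and after a joint β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest. Assuming core xylose and fucose, you want dominant LDN-F at m/z 1860 and no resistant side product at 1657.

Request FucTD, and save the hybrid as a positive control for suppressing binding.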